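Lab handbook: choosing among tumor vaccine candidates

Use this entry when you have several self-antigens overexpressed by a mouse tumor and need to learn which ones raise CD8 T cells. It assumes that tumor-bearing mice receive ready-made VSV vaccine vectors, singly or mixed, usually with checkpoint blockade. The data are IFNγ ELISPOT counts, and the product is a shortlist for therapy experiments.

1. Judge candidates about 30 days after their last dose. Self-antigen responses can strengthen after the antiviral peak, so a pooled candidate that is invisible at day 10 may be positive later.
2. Run a day 10 cohort for kinetics only. The delay is sparsely documented, so check it in your model.
3. Equalize per-vector doses, and repeat pooled negatives individually at full dose, because dilution postpones detection.
4. Give every harvest a blockade-only group and an irrelevant-antigen vector group matched for total dose and blockade. Either treatment can shift antitumor responses.
5. Preassign harvests, treat early enough for controls to survive, and record deaths, because attrition favors strong responders.
6. Stimulate purified CD8 cells with tumor, unrelated tumor, candidate peptides, and vector peptide to establish specificity. Retain the early density and add a lower one late, since wells may crowd.
7. Calculate (stimulated − unstimulated spots) × 10^6 / CD8 cells plated. Shortlist candidates above same-day vector controls, and resample those that are marginal but rising.
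8. Assess tumor control separately, because spots do not guarantee benefit.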